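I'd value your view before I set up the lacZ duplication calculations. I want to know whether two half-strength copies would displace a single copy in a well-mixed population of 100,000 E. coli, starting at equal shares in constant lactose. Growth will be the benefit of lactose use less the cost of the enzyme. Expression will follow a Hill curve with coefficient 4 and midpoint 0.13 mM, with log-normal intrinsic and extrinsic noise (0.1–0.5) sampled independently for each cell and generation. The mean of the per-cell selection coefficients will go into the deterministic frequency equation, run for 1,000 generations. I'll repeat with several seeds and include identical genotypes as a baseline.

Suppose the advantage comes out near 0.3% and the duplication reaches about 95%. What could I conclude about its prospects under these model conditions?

The straightforward reading is that the duplication is steadily winning, and your numbers fit together. An advantage of 0.003 over 1,000 generations adds about 3 to the log odds, taking equal shares to roughly 20 to 1, or 95%.

I do wonder whether one mean selection coefficient throws away fluctuations that matter. It could if expression states were inherited, so that lucky lineages stayed lucky, or if the whole population went through good and bad generations together, making geometric mean fitness the relevant quantity. But your lactose is constant, and even the extrinsic noise is redrawn for every cell and generation. Each genotype therefore grows according to its average across thousands of independent cells. The effect of noise through the Hill curve and the cost and benefit terms is already in that average, since you calculate fitness cell by cell.

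What about the remaining randomness? Even a 10% spread in individual fitness shrinks to roughly 0.05% in the mean of 50,000 cells, and those errors largely cancel across generations. Drift is also weak, with population size times advantage around 300. Adding it would move the endpoint by roughly a percentage point or two, with essentially no chance of loss from a 50% start.

So the deterministic result holds. With consistent seeds and a neutral baseline, you can conclude that the duplication is favoured at those lactose and noise settings, reaches about 95% by generation 1,000, and is headed for fixation.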